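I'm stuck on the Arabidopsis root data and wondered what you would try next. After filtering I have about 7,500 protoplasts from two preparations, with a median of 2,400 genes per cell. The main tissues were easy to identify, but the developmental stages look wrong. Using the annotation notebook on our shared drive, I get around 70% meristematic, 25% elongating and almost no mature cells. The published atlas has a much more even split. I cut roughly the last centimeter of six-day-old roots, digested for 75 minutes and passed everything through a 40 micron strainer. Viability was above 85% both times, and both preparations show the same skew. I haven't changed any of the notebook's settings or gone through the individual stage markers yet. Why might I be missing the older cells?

My best bet is that mature cells are being lost during protoplasting, possibly exaggerated by the notebook. Meristematic cells release readily, while mature cells have tougher walls and give large, fragile protoplasts. Viability only describes the survivors, and both preparations would share either bias. A centimeter reaches well into the maturation zone, so your cut is long enough.

Check the labels first, since that takes only an hour. Plot meristem markers (PLT1, PLT2, CYCB1;1 and histone H4 genes) alongside differentiation markers (CASP1 and MYB36 in endodermis, COBL9 and EXPA7 in hair cells), before and after filtering.

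- If differentiation markers are scarce throughout, the cells were probably lost at the bench. Examine the digested roots and strainer under a microscope. Intact upper segments mean poor release, so chop them finely and try 90 to 120 minutes with fresh enzyme. Large protoplasts on the mesh call for trying 70 microns, checking your chip's size limit. If they disappear during washing, use wide-bore tips, gentler spins of around 200 g and about 0.4 M mannitol throughout.
- If cells called meristematic express differentiation markers, the notebook is mislabeling them. Check that it gets the normalization it expects, exclude protoplasting-induced genes, and transfer stage labels from the atlas within each tissue. If it picks the highest Scanpy or Seurat signature score, one stage may have a head start, because binned control genes match abundant markers poorly. Each score should average near zero across all scored cells. If not, try expression-matched controls (Adjusted Neighborhood Scoring) on both preparations together, and check the new labels against your marker plots.
- If those markers appear mainly in discarded barcodes, relax your filters. Mature cells often yield fewer genes, so try a minimum near 500 and keep coherent clusters.

Also compare the atlas's stage definitions and sampling with yours. The meristem packs in many small cells, so an even split isn't necessarily the right expectation.

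For the next preparation, I would cut off the terminal millimeter or two, digest tips and upper segments separately, and run them as separate libraries. That stops tip cells from swamping the rest and gives you an independent check on the labels. If the upper segments still yield little, switch to nuclei, which avoids wall digestion altogether.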